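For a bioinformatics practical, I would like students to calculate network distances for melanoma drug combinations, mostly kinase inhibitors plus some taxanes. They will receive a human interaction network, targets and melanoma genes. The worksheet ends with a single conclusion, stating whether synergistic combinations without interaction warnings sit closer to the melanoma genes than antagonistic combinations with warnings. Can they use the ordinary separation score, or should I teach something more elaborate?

The ordinary score suits this worksheet. You would need more if students had to tell a disease signal from a toxicity signal. With such drugs on STRING, the synergistic, warning-free group is closer to both gene types in most cancers, so reading toxicity distance as a marker of warnings gets the groups backwards. That is the occasion for a random walk followed by enrichment.

Here the warnings only help define the groups, and the sole conclusion concerns nearness to melanoma genes. Nobody is inferring safety, and disease distance usually orders these groups as one would expect.

Have students merge the two drugs' targets. For every target, they find the steps to the nearest melanoma gene, and for every melanoma gene, the steps to the nearest target, then average all those counts. Next they find the mean nearest-neighbour distance within each of the two sets, and subtract half the sum of those means. A smaller result indicates greater closeness.

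Keep the practical as designed, and have them answer by comparing the two groups' score distributions.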